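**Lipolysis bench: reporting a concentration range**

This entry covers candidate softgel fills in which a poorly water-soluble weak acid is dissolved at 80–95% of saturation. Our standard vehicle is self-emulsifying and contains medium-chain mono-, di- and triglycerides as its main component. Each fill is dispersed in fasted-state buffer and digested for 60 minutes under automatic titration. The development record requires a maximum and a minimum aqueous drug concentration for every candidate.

The usual practice is to record the final sample as the minimum, but drug lost to dense oil and precipitate early in digestion can partly return by then.

1. Run a pilot where possible, sampling during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. The default timing rests on limited evidence.
2. Take the maximum sample just before adding enzyme, because drug in fine, undigested droplets counts as aqueous.
3. **Take the minimum sample about 5 minutes after adding enzyme**, or at the pilot's lowest point, to catch the dip before recovery.
4. Inhibit lipase immediately, since the composition is changing fast.
5. Spin portions identically (9,800 g, 37 °C, 15 minutes). Avoid the oil above the pellet, which would inflate the reading.
6. Assay unspun portions too, and calculate 100 × aqueous / total. Correct for enzyme and titrant volumes so that dilution is not mistaken for loss.
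7. Confirm that the maximum approaches the total and the minimum is well below it. Otherwise, recheck the time course, because an extreme may have been missed.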